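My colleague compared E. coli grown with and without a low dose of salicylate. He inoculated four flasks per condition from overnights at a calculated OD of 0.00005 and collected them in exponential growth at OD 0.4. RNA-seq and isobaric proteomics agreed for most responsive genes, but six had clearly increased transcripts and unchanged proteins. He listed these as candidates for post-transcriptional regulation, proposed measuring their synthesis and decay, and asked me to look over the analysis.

His reading is sound. The same pattern can mislead when cultures are harvested within a doubling or two of a stationary inoculum, because a quarter to a half of the biomass is then inherited. An untreated overnight can switch on the treatment's target genes through its own metabolites, sometimes more strongly than the treated overnight. The control's leftover protein then hides induction, even with matched precultures and no obvious stationary-phase signature.

These flasks, however, grew from OD 0.00005 to 0.4. That is an 8,000-fold increase, or about thirteen doublings. Even a protein that began at twenty times its normal level would retain an excess of only 19/8,000, roughly 0.2%. There is no reason to profile the overnights or repeat the growth on that account.

The work should proceed through the usual steps.

1. Confirm that each of the six proteins is quantified by several unique peptides, well above background, in every replicate.

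2. Check that the transcript increases survive correction for multiple testing, and that the protein confidence intervals are narrow enough to exclude a comparable rise. A nonsignificant change alone does not show that a protein stayed level.

3. Allow for the ratio compression of isobaric labels. Standardize the RNA and protein log ratios separately, by subtracting each set's mean and dividing by its standard deviation, and confirm that the six still depart from the overall trend.

4. Verify the protein ratios independently with targeted mass spectrometry or quantitative immunoblots.

5. Run the follow-up he proposed. Ribosome profiling can show whether each transcript carries fewer ribosomes under salicylate, and a pulse-chase experiment can show whether the protein is removed faster.

The present data do not distinguish reduced translation from increased degradation, so "candidates for post-transcriptional regulation" is the right description. I recommend that he keep it and go ahead.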